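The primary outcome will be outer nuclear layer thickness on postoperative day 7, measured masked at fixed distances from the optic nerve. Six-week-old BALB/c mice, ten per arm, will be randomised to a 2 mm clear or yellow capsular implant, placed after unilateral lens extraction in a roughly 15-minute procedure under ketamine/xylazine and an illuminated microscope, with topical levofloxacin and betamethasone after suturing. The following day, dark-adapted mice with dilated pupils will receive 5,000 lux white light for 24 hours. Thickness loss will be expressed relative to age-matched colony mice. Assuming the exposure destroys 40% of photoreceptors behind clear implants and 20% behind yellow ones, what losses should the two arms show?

Because your reference mice are unoperated, any surgical photoreceptor loss will be counted as light damage. The mouse lens fills much of the eye, so extraction can cause inflammation or detachment, but uncomplicated surgery that preserves the posterior capsule should kill few photoreceptors within a week. Even a 5% loss would shift your results only to about 43% and 24%. Detachments should be evident in the sections.

The microscope also illuminates an albino retina, but 15 minutes is about 1% of your 24-hour exposure. Even at ten times the brightness it adds roughly a tenth of the dose, and its effect is limited by rhodopsin bleaching and slow regeneration. Overnight dark adaptation then restores the pigment. Any protection induced by surgical injury is already included in your assumed death rates.

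Finally, thickness lags behind cell death. Day 7 falls about five days after the exposure ends, by which time most dying nuclei should have been cleared and acute swelling should have subsided.

You should therefore expect roughly 40% thinning with clear implants and 20% with yellow ones, give or take a few percentage points, leaving about 60% and 80% of colony thickness at matched positions.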